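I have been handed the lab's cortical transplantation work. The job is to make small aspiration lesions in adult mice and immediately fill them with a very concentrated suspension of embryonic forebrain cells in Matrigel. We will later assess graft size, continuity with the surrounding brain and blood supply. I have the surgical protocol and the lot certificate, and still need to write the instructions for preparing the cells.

What stands out is that this gel will be crammed with cells and cradled by tissue. It may hardly need to support itself, so the standard 3-4 mg/mL target could mislead me.

My default will be 20% Matrigel, meaning 1:4 with medium, or around 2 mg/mL. That should set well enough. Rounding up to 1:3 or 1:2 feels cautious, but invites variable grafts and empty spaces at the interface. Dropping to 1:5 would probably cost area, though the blood supply might benefit.

I will note the lot's protein content and suspend about 500,000 cells/µL in the chilled mix. Once rinsing has stopped the bleeding, I will fill the lesion, top up as it absorbs fluid, and allow up to half an hour before covering it. If it is runny at ten minutes, I will keep waiting.

Since other groups have had mixed results, I will bracket 1:4 with 1:3 and 1:5, checking size, consistency, borders and vessels after two weeks. If grafts set but leave gaps, I will try less Matrigel first.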